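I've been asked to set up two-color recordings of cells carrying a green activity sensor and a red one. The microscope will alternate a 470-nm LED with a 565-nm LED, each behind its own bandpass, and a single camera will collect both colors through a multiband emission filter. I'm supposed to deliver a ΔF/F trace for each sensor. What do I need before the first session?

My instinct is to sort the frames by LED and call the 565-nm ones red, since green sensors hardly absorb there. But this emission filter passes green on every frame, so I'm relying entirely on the purity of the illumination. A 565-nm LED can have a second peak near 425 nm that slips through its bandpass, and violet light can excite green sensors. It isn't established that enough gets through to matter, but a 450-nm longpass costs little. I'll put one in the excitation path.

I also need green-only cells and a matched unlabeled blank, imaged under both LEDs at my working powers and exposures. After subtracting the blank, I'll divide the 565-nm reading by the 470-nm reading. Multiplying that fraction by the green brightness of my real samples tells me how much green to expect in their red frames.

If that amount is appreciable beside the red signal, I'll repeat the control without the longpass to see what it is removing, and examine the blank and direct excitation for the remainder. If it's negligible, I'll use the red frames without unmixing.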